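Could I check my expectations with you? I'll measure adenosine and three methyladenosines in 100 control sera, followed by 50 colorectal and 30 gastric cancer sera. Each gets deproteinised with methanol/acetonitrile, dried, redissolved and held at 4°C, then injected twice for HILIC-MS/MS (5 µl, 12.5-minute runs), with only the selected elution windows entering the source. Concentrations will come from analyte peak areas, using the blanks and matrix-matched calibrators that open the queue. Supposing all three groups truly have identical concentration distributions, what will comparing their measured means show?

The length of the queue sets the scale of the problem. Injecting 180 sera twice at 12.5 minutes per run takes 75 hours. In the stated order, controls occupy roughly the first 42 hours, colorectal samples the next 21 and gastric samples the last 12.5. The average sample in each group is therefore measured about 21, 52 and 69 hours after calibration.

Concentrations come from raw peak areas, so any change in sensitivity passes directly into the result. Matrix-matched calibrators account for suppression at the start, but cannot follow later changes. Diverting unwanted eluent slows source fouling, although co-eluting material still enters and the column still receives everything. HILIC retention can also shift, moving peaks relative to suppressing compounds or the window edges. As a rough estimate, a response change of 10–30% over three days would be unremarkable. Ageing or evaporation of extracts waiting at 4°C is probably a smaller effect, but could follow the same order.

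For illustration, a steady loss reaching 20% at the end would make the colorectal mean about 9% lower than the control mean, and the gastric mean about 13% lower. With a between-person variation of 30%, the standard errors of those differences would be about 5% and 6%. Ordinary drift is thus enough to produce apparent significance, while back-to-back duplicates still agree closely.

The measured means will probably differ in step with run order despite identical true distributions. Most likely, controls will read highest, colorectal lower and gastric lowest, although the size and direction depend on the actual drift and may vary by analyte. The remedy is to randomise all three groups through preparation and injection, add isotope-labelled internal standards before deproteinisation, and run a pooled serum control about every ten injections, with calibrators repeated through the queue.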